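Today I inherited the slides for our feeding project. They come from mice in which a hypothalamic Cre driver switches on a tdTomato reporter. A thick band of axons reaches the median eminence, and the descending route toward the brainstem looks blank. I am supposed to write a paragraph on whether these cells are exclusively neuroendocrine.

That thick band only tells me that crowded axons are visible. A scattered descending projection could escape this reporter altogether. Before writing "exclusively," I need a strong Cre-dependent GFP virus in one side of the hypothalamus, with large injections included and three to four weeks of expression. After confirming that the green somata are red and within the nucleus, I will search serial sections of the brainstem targets as well as the route, since endings may show where passing fibers do not. For now, I can only write "not detected with this reporter."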